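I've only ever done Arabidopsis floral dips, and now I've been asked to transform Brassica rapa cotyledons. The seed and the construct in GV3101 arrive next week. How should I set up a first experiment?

Make the first run a small regeneration test with a transformation alongside, because success in B. rapa depends heavily on genotype. Unlike floral dip, expect months of culture and a few lines per hundred explants at best.

Sterilise seed in 70% ethanol for one minute and 1–2% sodium hypochlorite for 15, rinse well and sow on half-strength MS. At four to five days, cut cotyledons with 2 mm of petiole. Exclude the meristem, which gives fast, untransformed shoots.

Use MS with 3% sucrose, 0.8% agar and 0.5 mg/L NAA, comparing 2 and 4 mg/L BAP. For each medium, allow 30 uninoculated explants without selection, 20 uninoculated with selection and 100 inoculated. Infection suppresses regeneration and can raise the auxin requirement, so also compare 0.5, 1 and 2 mg/L NAA at one BAP level on extra inoculated, unselected explants.

Dip the petioles in GV3101 at OD600 0.2 in liquid MS with 100 µM acetosyringone, blot, and co-cultivate for two to three days at 22 °C in dim light. Move to medium with 300 mg/L timentin and 4 mg/L silver nitrate, which counters ethylene, adding both after autoclaving. A week later, start selection at around 15 mg/L kanamycin or 10 mg/L hygromycin, according to your plant marker. Seal with micropore tape, grow under 16-hour days and subculture fortnightly.

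Unselected controls should shoot within four weeks. If they don't, try hypocotyls or another cultivar. If only inoculated explants brown, lower the OD and shorten co-cultivation. If they shoot poorly, try 50 µM tenoxicam, which dampens plant defences, in the germination medium only. It can help Chinese cabbage, but check your genotype against a solvent control.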